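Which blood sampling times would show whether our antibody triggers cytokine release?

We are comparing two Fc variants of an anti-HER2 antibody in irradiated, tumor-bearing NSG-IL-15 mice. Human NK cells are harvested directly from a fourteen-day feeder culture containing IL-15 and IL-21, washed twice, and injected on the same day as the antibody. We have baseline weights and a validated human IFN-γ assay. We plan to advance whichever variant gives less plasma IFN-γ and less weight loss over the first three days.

Sampling at baseline and around 6, 24 and 48 hours is a reasonable start, staggered to respect blood volume limits. However, your cells could produce both signals without any antibody. NK cells straight from expansion can release IFN-γ and cause donor-dependent, sometimes severe weight loss in exactly that window, obscuring a difference between variants. Two washes remove the cytokines but leave the cells activated.

Move the washed cells into RPMI with 10% serum, at roughly one million per mL, 48 hours before transfer, and withhold all cytokines from then on. Grow a surplus to allow for losses. Verify that CD69 declines and that viability, CD16, NKp46 and NKG2D are maintained. Host IL-15 supports the cells afterward, and antibody-dependent activity appears to be retained.

This approach has had little testing, so try each donor without antibody in irradiated mice, weighing daily and observing humane endpoints. If weight drops or IFN-γ rises, rest for four days or switch donors. Then compare your variants alongside untreated, NK-only and antibody-only groups.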